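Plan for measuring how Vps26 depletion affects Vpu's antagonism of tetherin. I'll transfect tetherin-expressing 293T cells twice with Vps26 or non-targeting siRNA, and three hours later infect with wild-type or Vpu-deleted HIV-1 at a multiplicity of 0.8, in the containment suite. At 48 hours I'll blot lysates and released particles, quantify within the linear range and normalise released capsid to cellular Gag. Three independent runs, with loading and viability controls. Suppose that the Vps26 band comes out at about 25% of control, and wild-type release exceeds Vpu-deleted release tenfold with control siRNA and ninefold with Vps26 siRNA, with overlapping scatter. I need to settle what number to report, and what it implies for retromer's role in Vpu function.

The transfection reagent and RNA duplexes can do more than silence Vps26. Lipid remaining three hours later could alter viral entry, and duplex RNA can provoke interferon responses that raise tetherin. However, the non-targeting cells receive the same handling, both viruses are compared within each siRNA condition, and normalising to cellular Gag absorbs modest differences in infection. To hide a real defect, a side effect would have to offset it almost exactly and specifically in the Vps26 arm. That is unlikely, and the tenfold control difference shows that restriction and antagonism both survive the handling.

The more relevant limit is what the siRNA leaves behind. A quarter of the Vps26 remains, and the paralogue Vps26B may persist if you target only Vps26A. A 75% reduction is a substantial test and would be expected to reveal a strong, dose-sensitive dependence, but it cannot exclude a function sustained by residual retromer. This limits the wording without changing the measurement.

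Report that Vpu enhanced release ninefold after Vps26 depletion versus tenfold in controls, or about 90% of the control effect, with the interval calculated from the three paired runs. Show the four normalised release values too. Given the overlapping scatter, the 10% difference is not evidence of impairment. Your conclusion is that roughly 75% depletion of Vps26 has no detectable effect on Vpu's antagonism of tetherin in these cells, which argues against a major, limiting role for retromer in this assay.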